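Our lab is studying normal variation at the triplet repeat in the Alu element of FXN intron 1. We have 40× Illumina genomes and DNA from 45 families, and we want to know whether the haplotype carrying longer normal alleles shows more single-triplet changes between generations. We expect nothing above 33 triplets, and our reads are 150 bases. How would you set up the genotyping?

Sequence deep long-read amplicons from every family member you will compare. Your alleles fit within a read, but few reads will cross the longer ones with usable flanks. ExpansionHunter and HipSTR can each disagree with amplicons in more than half of those carriers. HipSTR often returns just the short allele, so even confident homozygotes need sequencing.

Keep the Illumina data for identifying SNP haplotypes and tracing their transmission. Place long-range PCR primers in unique sequence beyond the Alu, note the bands on a gel, and purify the products. Roughly 3,000 nanopore reads across the repeat per person is a reasonable target. Run TRGT with a single repeat definition.

Look at the reads behind any surprising call. Two short alleles in someone with the long-allele haplotype suggest dropout, though a rare recombinant is possible, and PCR stutter can blur neighboring lengths.

Finally, basecall all families with the same model. Extra reads won't cure a systematic offset, and yours is unknown, so compare a subset with capillary sizing before reporting exact counts or one-triplet changes.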